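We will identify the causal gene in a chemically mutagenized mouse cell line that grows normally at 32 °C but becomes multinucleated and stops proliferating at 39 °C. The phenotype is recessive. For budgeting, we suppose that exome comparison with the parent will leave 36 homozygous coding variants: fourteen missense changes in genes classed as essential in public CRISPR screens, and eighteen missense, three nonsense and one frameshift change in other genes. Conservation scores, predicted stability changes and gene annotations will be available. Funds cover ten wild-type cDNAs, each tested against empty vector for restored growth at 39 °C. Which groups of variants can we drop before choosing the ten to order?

The classic reading is that a missense change makes an essential protein fold at 32 °C and fail at 39 °C. That fits a recessive phenotype and would leave just your fourteen candidates. Truncations would go because they usually inactivate a protein at both temperatures, and the other missense changes because their genes seem dispensable.

But that assumes the temperature shift acts only on the mutant protein. Warming also changes membrane properties, cytoskeletal dynamics and chaperone demand throughout the cell. A protein could be absent at both temperatures, with division needing it only at 39 °C. Multinucleation points toward failed cytokinesis, where partly redundant actin regulators, anchors and membrane trafficking factors could plausibly cover for one another in the cold and fall short in the heat. Such a loss would also be recessive and rescued by cDNA.

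Do the CRISPR classifications exclude this? They generally reflect growth near 37 °C in other cell lines, so they can't establish what yours needs at 39 °C. Normal growth at 32 °C doesn't distinguish the explanations either. The four truncations therefore stay, and so do the eighteen other missense changes, since a damaging substitution could cause the same loss. Most will be passengers, but so will at least thirteen of the fourteen in essential genes.

I would drop none of the groups outright. An unstable essential protein remains a good bet, but I think the alternative is too plausible to exclude when you can assess 36 variants individually. Rank them all first by connection to cytokinesis or mitosis, then by likely damage, using conservation and predicted stability for missense changes and position for truncations, with essentiality as supporting evidence only. Order the top ten, letting a truncated, supposedly dispensable cytokinesis gene outrank a mild substitution in an unrelated essential one.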